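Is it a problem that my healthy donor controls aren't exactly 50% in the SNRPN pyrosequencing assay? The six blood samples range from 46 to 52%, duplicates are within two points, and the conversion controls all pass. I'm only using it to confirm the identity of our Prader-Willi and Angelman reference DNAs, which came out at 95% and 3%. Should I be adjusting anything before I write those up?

No, there's nothing to adjust. A range of 46 to 52% is normal for SNRPN pyrosequencing, where slight PCR bias and measurement noise move values by a few points. Your references are unambiguous, with 95% fitting Prader-Willi syndrome (only the methylated maternal pattern) and 3% fitting Angelman syndrome (only the unmethylated paternal pattern).

Report the uncorrected values alongside the donor range, the number of CpGs averaged, the duplicate agreement and the passing conversion controls. Describe the DNAs as showing the expected methylation pattern for each syndrome. If you list a molecular subtype, cite the supplier's records, since this assay doesn't distinguish deletion, uniparental disomy and imprinting defects.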